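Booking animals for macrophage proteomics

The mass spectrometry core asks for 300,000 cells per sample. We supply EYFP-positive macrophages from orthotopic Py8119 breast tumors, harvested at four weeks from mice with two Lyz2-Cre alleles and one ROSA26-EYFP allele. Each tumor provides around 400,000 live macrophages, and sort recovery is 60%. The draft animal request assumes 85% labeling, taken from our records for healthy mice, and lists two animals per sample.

1. Lower the assumed fraction to 0.5. Tumor labeling can fall well below healthy values despite homozygous Cre. Allow for about half of macrophages, monocytes and CD11b+ dendritic cells being marked, and only a fifth of neutrophils.

2. Check this at four weeks in each genotype, since these estimates come from one model and other labs' findings vary. Identify macrophages by surface staining, then score EYFP against a Cre-negative tumor.

3. Stain matched blood and lung. Almost uniformly positive alveolar macrophages confirm a working driver and reporter.

4. Multiply live cells by labeled fraction by recovery: 400,000 × 0.5 × 0.6 = 120,000. Dividing 300,000 by this and rounding up gives three mice per sample, so two would fall short. Recalculate with your pilot value.

5. Run recombination PCR on both EYFP fractions, because dark cells may be either unrecombined or merely dim. Any other floxed locus needs its own assay.

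6. Drop the EYFP gate if you want the proteome of all tumor macrophages, since the marked half may be atypical.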